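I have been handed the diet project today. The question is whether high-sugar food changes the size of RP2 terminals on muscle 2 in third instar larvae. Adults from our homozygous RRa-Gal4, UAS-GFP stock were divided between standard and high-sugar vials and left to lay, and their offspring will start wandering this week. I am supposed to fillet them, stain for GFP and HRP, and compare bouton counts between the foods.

Will I be able to see RP2 this late? The trouble with RRa-Gal4 comes when it is crossed out to a wild-type or UAS line. Those offspring have one driver-GFP chromosome, and at third instar they tend to show only aCC on muscle 1. It takes two copies to bring up RP2 on muscles 2, 9 and 10.

Here, though, the mothers and fathers all came from the homozygous stock. Every larva has two copies, on either food, so I have no stock to build and no dosage mismatch to correct. I can do the job as described.

I'll pick larvae by stage, dissect the same segments, and stain both groups together. Since labs don't all see the same pattern with this driver, I'll confirm GFP on muscle 2 as I image the first fillets. Then I'll count blind to diet, including only boutons that I can trace to the labeled RP2 axon, because HRP also shows the other inputs. I'll average within each larva and compare the two diets.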